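When you build a population of 3D genome structures from Hi-C contact probabilities alone, discarding rare contacts between chromosomes distorts where loci sit in the nucleus. In reconstructions from idealized, simulated human fibroblast contacts, using 1,000 diploid structures at 200 kb resolution, an interchromosomal probability cutoff of 0.002 recovers the reference radial positions (where loci lie between nuclear center and edge), while 0.008 does not. Higher cutoffs also weaken the segregation of active and inactive chromatin. Each rare contact appears in only a few structures, but together they constrain chromosome positions in the model. Dropping everything below roughly 1% as noise therefore removes restraints that the reconstruction needs. The particular pairs may carry positional information, or their sheer number may simply balance the restraints within chromosomes.

1. Set the interchromosomal cutoff separately from the intrachromosomal one, and take it down to about 0.002. This keeps contacts expected in just two of 1,000 structures, so do not drop them merely because they lie near the population's sampling limit. The value works under the conditions above and is not a known optimum.

2. Reach that cutoff by adding contacts in stages from high to low probability, optimizing to convergence each time. Do not stop early just because the included restraints are satisfied or distances within chromosomes look reasonable. Neither shows that nuclear positions are right.

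3. With experimental Hi-C, build models at 0.008 and 0.002 with everything else fixed. Compare how well their radial positions agree with a measurement you did not fit, such as imaging or lamin DamID, which reports contact with the nuclear lamina.

The advantage of 0.002 holds for contacts simulated from a Hi-C-only model and rebuilt with the same software in a flat, ellipsoidal nucleus. It isn't established for other cell types, nuclear shapes or modeling setups, or for experimental maps, where random ligation and counting noise affect rare contacts most. In simulations, a higher cutoff does less harm when DamID and FISH imaging also constrain position. In these flat nuclei, experimental Hi-C alone predicts lamina contact relatively poorly and adding DamID greatly improves it, so include DamID in the final model if you have it.

If Hi-C is your only input and you need nuclear positions at a similar resolution and population size, keep the rare interchromosomal contacts and start with a final cutoff of about 0.002.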